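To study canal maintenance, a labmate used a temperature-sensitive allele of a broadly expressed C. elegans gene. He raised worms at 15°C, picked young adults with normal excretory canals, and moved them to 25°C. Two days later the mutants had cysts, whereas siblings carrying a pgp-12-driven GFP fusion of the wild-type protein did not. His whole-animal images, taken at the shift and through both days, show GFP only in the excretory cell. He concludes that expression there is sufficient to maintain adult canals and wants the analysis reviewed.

His conclusion is sound. Rescue with this promoter becomes hard to interpret when the gene acts in the embryo, because pgp-12 and glt-3 reporters are also expressed in other tissues at that stage. A defect scored at hatching would call for embryo imaging and confirmation with a cleaner driver, such as T28H11.8, or with cell-specific depletion.

Here, however, the animals built normal canals and lost gene function only as adults. The relevant period is the two days after the shift, and he imaged the rescuing protein itself throughout it. Whatever the promoter did in the embryo, the protein was detectable only in the excretory cell when it was needed.

He can finish the analysis in the ordinary way.

1. Compare transgenic mutants with their nontransgenic siblings from the same plates, so that age and temperature history match.
2. Include shifted wild-type animals and unshifted mutants, which show whether warmth or age alone produces cysts.
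3. Define a cyst before counting, and score coded transmitted-light images so that GFP does not reveal the genotype.
4. Repeat the shift on separate days and include an independent line with the same expression pattern, to guard against a peculiarity of one transgene.
5. Report the fraction of animals with cysts in each group, with sample sizes and confidence intervals, alongside the adult expression images.

He does not need a new promoter or a degron strain for this claim. The paper can state that supplying the protein in the excretory cell is sufficient to maintain adult canals, and that no expression was detected elsewhere during the experiment.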